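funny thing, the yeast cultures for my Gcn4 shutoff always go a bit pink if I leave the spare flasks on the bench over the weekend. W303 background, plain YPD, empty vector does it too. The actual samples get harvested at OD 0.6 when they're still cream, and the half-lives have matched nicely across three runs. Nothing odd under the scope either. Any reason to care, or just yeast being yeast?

Just yeast being yeast. Standard W303 carries ade2-1, which blocks adenine synthesis partway along the pathway. While the YPD still has adenine, the cells use that and stay cream. Once a dense culture exhausts it, the pathway switches on and the intermediate ahead of the block builds up and becomes a red pigment in the vacuole. A weekend on the bench is ideal for that, and it fits with the empty vector doing the same.

The one connection to your experiment is that purine starvation can induce Gcn4 translation through Gcn2. But cream cultures at OD 0.6 in YPD should still have adenine to spare, and with half-lives agreeing across three runs, I see no reason to repeat anything or change the medium partway through the series.

Just start from fresh colonies or overnights rather than the pink spares, and give the cells two or three doublings after dilution before the shutoff. If you later need denser cultures or want to image the cells, where the pigment's autofluorescence is a nuisance, add adenine sulfate at 40 to 100 mg/L and use it for every strain in the comparison.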